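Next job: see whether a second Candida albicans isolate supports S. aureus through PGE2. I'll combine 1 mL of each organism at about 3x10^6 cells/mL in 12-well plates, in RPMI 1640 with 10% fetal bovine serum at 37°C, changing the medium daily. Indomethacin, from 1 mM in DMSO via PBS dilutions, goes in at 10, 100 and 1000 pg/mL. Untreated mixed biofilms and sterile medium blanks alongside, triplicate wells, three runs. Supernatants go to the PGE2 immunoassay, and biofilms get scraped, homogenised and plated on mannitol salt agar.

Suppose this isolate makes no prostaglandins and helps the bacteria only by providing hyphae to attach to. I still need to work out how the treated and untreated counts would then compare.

Indomethacin inhibits cyclooxygenases and can reduce prostaglandin output by Candida. It would lower S. aureus counts by that route only if the fungus were supplying PGE2 that the bacteria benefit from. Attachment works differently: staphylococci bind hyphal surface proteins such as Als3, and RPMI with serum at 37°C strongly induces hyphae without any need for fungal prostaglandins.

Could the drug or its solvent lower counts directly, by inhibiting the bacteria or the hyphae? Indomethacin is about 358 g/mol, so my top dose of 1000 pg/mL is roughly 2.8 nM. Direct effects on microbial growth or filamentation generally need tens to hundreds of micromolar or more, at least several thousand times higher. Getting from 1 mM to 2.8 nM is about a 360,000-fold dilution, leaving roughly 0.0003% DMSO, whereas solvent effects start around the percent range. Daily medium changes only renew these tiny concentrations. Neither comes close to mattering.

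So treated and untreated mixed biofilms should give the same S. aureus counts, within ordinary scraping and plating scatter, with no trend across 10, 100 and 1000 pg/mL in the three runs. The hyphal scaffold will be present in every mixed well, and the bacteria will get its full benefit with or without the drug. The mannitol salt plates should show similar numbers of yellow colonies at matching dilutions.

The immunoassay should be flat as well. Serum may contribute some PGE2 signal, but treated and untreated supernatants should both sit near the sterile medium blanks. Unchanged counts together with no PGE2 above background are what I should expect from an isolate that helps only by providing a surface.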